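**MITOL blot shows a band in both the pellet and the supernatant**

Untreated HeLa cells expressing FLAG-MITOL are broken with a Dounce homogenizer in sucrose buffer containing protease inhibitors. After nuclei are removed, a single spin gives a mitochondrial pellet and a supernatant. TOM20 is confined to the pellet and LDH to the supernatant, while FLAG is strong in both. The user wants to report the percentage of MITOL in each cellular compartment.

**Likely cause.** MITOL can detach from mitochondria during fractionation despite having four transmembrane segments. The pellet then understates the mitochondrial share, and the supernatant band does not establish a cytosolic pool in living cells. Good markers offer no protection, because TOM20 can stay behind while MITOL leaves. One plausible explanation is continued extraction by the ATPase p97/VCP, which protease inhibitors do not block.

**Remedy.** Prepare fresh samples as follows.

1. Put the p97 inhibitor NMS-873 in the homogenization buffer, starting at 10 µM. Do not treat the culture beforehand, as that would block real relocation. Keep everything on ice and work quickly.
2. Break a matched sample in buffer containing only the vehicle.
3. Clear the nuclei and save some of the cleared homogenate as input.
4. Centrifuge at 3,000 × g to collect a mitochondria-rich pellet, P1. Centrifuge its supernatant at 100,000 × g to obtain a peroxisome-rich pellet, P2, and the final supernatant, S.
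5. Blot equal cell equivalents of input, P1, P2 and S for MITOL, TOM20, PMP70 and LDH. Expect some peroxisomal PMP70 in P1, but almost no TOM20 in P2.
6. Verify that the MITOL signals add up to the input. Calculate the released share as S/(P1 + P2 + S), and report the peroxisome-rich share separately as P2/(P1 + P2).

**Interpretation.** A smaller released share with NMS-873 points to release after lysis. If there is no change, titrate the inhibitor and check whether S increases when the homogenate is left standing. Confirm the location by imaging intact cells, preferably with an endogenous tag. Soluble signal can be real, for instance when the import receptor TOM70 is depleted.

**Limits.** The inhibitor's benefit has not been separated from that of the stepwise spins, and the evidence concerns overexpressed, tagged MITOL. The loss is too poorly quantified to correct old blots with a fixed factor.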